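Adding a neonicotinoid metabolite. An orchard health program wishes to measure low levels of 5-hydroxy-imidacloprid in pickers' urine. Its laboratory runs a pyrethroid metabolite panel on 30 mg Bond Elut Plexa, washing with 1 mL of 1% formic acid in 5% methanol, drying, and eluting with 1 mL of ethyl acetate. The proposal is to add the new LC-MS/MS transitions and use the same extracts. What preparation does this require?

The pairing of 5-hydroxy-imidacloprid with Plexa stands out. This protocol loses most of that metabolite, whereas 60 mg Oasis HLB recovers it fully. Simply adding transitions risks missing low exposures. A blind swap is risky too, since HLB loses around nine-tenths of the pyrethroid metabolite 4′-hydroxy-3-phenoxybenzoic acid.

Test the entire panel in pooled urine on both sorbents, giving HLB 2 mL each of wash and eluent. Alongside reagent and urine blanks, run three aliquots spiked before extraction and three spiked just before evaporation on each. Use labeled analogs for compounds already present. Express the earlier spike's area as a percentage of the later one's to obtain recovery.

If HLB recovers everything required, adopt it. If each sorbent fails an important target, analyze the load effluent, the wash and a further methanol elution. A compound found in the effluent or wash is poorly retained, and those steps need attention. One found in the methanol may respond to a different eluent, so try that first. Should the conflict remain, select the sorbent that favors the targets with the least signal to spare.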